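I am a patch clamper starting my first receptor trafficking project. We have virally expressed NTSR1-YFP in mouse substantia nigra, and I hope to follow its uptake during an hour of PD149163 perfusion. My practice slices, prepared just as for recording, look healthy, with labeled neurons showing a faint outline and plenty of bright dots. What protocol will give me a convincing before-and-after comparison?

Those dots may be receptors that have already internalized, probably in response to peptide released by slicing. Even healthy cells can therefore reach the microscope with little surface receptor left to move.

Protect your "before" image by recovering and storing slices in 1 μM SR48692. This blocker is reversible, so switch to plain ACSF at the rig, capture the baseline, and perfuse 10 μM PD149163. That dose produces clear uptake even if some blocker lingers. Evidence for the improvement is informal, so compare against your usual preparation on the first day.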